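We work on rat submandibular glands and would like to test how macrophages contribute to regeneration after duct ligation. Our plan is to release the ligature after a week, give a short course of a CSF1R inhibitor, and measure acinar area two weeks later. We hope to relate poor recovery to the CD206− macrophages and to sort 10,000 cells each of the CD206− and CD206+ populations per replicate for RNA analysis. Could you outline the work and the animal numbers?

First establish which macrophages your treatment removes, because both the interpretation and the sort depend on it. In adult mouse submandibular glands, a short anti-CSF1R course markedly depletes CD11c+CD206− cells. Findings for CD206+ cells conflict between labs, spanning relative sparing and pronounced loss. That does not tell us what another inhibitor will do in injured rat glands, but it is good reason to check.

1. Draft the budget as though both populations will fall. Use 5–20% of each remaining as a placeholder until you have measurements.

2. Confirm that the inhibitor acts on rat CSF1R and that your markers distinguish the populations in ligated rat tissue. Check that CD163 tracks CD206 before substituting it.

3. Pilot the intended surgery, dose, route and schedule in three or four rats, with equally many operated controls matched for age and sex. Give controls vehicle, or isotype if your inhibitor is an antibody. Collect at the end of dosing, adding groups for the sorting day if it is later.

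4. Count both populations by flow cytometry with counting beads. Percentages of CD45+ cells can conceal depletion when the total falls too. If you ligate only one side, divide that gland between flow and histology, and weigh the pieces to estimate cells per gland.

5. Count cells in sections stained for IBA1 and your validated subset marker. This guards against the poor recovery of CD206+ cells reported for flow cytometry in mice.

6. Accept the regimen as selective for cell number only if both methods show CD206− loss with CD206+ numbers maintained. The remaining cells could still function differently. If both populations decline, however unevenly, do not ascribe poor regeneration to CD206− cells alone.

7. For each population, multiply 10,000 by a safety factor of 1.5, divide by sorted yield per treated rat and round up. The larger figure gives rats per replicate.

Schedule the pilot surgeries first, and place the main order using the figure from step 7.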